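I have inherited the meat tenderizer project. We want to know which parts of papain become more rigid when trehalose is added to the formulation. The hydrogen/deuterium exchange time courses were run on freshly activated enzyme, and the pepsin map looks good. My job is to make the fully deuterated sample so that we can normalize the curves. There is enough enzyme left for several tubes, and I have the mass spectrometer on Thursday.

This papain is active, so it might digest itself while unfolding, even in 6 M guanidine, and remove peptides I need. Evidence for that is thin, but two tubes will tell me. I'll saturate one with E-64, verify inhibition, and give the other only solvent. Then both get deuterated guanidine and reductant for three hours at 25 °C. Wherever E-64 rescues a peptide containing papain's preferred sites, I'll normalize to the inhibited tube. Because E-64 binds covalently, the catalytic cysteine peptide must come from the untreated tube, provided it survives there.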